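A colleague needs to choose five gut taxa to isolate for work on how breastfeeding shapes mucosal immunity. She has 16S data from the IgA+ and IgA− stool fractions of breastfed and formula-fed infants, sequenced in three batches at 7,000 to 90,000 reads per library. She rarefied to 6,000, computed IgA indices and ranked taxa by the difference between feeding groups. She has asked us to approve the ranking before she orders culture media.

Rebuild the ranking with an adjustment for how unevenly each infant's two fractions were sequenced. That unevenness can survive rarefaction, so months of culturing could go to a taxon that ranks highly for technical reasons. Evidence on how often this happens is limited, and her own data must settle it.

She should retrieve the original totals, take rel_depth = log2(IgA+ reads / IgA− reads), and plot it by feeding group and batch. If the groups scarcely overlap, resequencing should come before any shortlist.

Otherwise, she should remove sparse taxa and run PERMANOVA on Euclidean distances between index profiles, testing rel_depth and batch, then feeding with permutations within batches. Next comes index ~ feeding + rel_depth + batch + age + sex for each taxon, with false discovery rate control.

A taxon earns its place if its adjusted effect survives bootstrapping, points the same way in all three batches, and persists without zeros. She should show both rankings and compare rel_depth with sorted cell counts and IgA+ percentages, since real coating differences could also produce uneven libraries.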